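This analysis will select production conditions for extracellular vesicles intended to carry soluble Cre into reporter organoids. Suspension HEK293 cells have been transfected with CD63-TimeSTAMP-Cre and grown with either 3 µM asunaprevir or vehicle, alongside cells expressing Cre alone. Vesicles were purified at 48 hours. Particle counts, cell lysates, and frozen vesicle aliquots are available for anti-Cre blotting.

Drug-free production will be the default, because cleavage appears slow enough to permit loading, whereas inhibitor-grown vesicles remain almost uncleaved despite washing and warming. We will blot equal particle numbers, calculate free/(free + fusion) from the 38 and 100 kDa bands, and select on free Cre per particle. Values at isolation will be considered final. Because supporting evidence is limited, one aliquot will be rechecked after 24 hours at 37 °C. Inadequate yield will trigger new production, preferably with a DnaB mini-intein linker carrying C1A and S155D.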